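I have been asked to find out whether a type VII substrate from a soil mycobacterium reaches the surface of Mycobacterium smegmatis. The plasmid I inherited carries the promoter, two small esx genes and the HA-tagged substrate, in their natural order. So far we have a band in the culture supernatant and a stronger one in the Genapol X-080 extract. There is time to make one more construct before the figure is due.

What I need is a strain that makes the protein but sends none into the extract. Changing the secretion motif tyrosine is tempting, but that can stop release into the medium while leaving extractability intact. I would then mistake nearly my whole signal for background.

I will delete both esx genes instead, keeping the promoter and the substrate's ribosome-binding site, coding region, motif and tag. From parent and deletion strains, I will blot whole cells, supernatant, extract and extracted pellet. A cytosolic marker will report lysis, and a native surface protein will show that export and extraction still work.

The control passes if supernatant and extract are empty while the cells hold enough substrate for that absence to count. Blocked substrates often fail to accumulate, so I won't demand a stronger cellular band.

Support for this choice comes from just one substrate. If my extract stays positive, I will consider chromosomal esx copies, pair-independent export or nonspecific extraction, and test a secretion system mutant. Before claiming exposure, I will also immunostain intact cells.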